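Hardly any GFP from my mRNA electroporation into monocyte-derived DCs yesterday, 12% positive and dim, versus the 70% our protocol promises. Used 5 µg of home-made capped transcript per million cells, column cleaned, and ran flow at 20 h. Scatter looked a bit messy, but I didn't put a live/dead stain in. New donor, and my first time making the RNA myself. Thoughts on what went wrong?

My best bet is the RNA, since it's your first batch and the positive cells are dim. Poor capping, a short or missing poly(A) tail, or degradation would all do this. Double-stranded RNA is another strong candidate, because it survives column cleanup, shuts down translation in DCs and can kill them. Next comes electroporation damage, which would fit the scatter, with donor variation last. Your dose and timing are reasonable.

First, run heat-denatured RNA on a denaturing gel or Bioanalyzer. You want one band of the right size, with an upward shift if you tailed it enzymatically. A smear below it means remaking it, while longer products suggest incomplete template linearisation. A gel won't reveal poor capping or rule out dsRNA.

Then electroporate the same DCs with your RNA, commercial or proven GFP mRNA, and no RNA, keeping some cells unpulsed. Read at 6 and 20 hours with a viability dye. Also lipofect both RNAs into HEK293T cells, which respond much less to dsRNA.

If yours fails in both cell types, remake it from fully linearised template with a tail of about 100 to 120 bases. Use CleanCap, which needs a compatible transcription start, or enzymatic capping with 2′-O-methyltransferase. With ARCA, check that you used about a 4:1 ratio of cap to GTP.

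If yours works in 293Ts but only the control works in DCs, suspect innate sensing. Substitute N1-methylpseudouridine for uridine and remove dsRNA by cellulose purification. Raised CD86 or interferon relative to the no-RNA pulse would support this.

If both fail in DCs, or the pulse alone kills them, recheck the settings and cuvette gap, wash out all serum, and move the cells into warm medium immediately. Add the RNA just before pulsing to limit RNase exposure. Try another donor if that doesn't help, and use commercial mRNA to keep experiments moving while you sort out your own.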